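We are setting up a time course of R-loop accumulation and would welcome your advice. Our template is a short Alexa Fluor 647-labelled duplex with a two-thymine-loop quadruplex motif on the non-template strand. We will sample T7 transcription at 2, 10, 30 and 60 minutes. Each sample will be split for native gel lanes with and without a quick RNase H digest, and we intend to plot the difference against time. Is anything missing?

The most important change is to plot the undigested signal. Expect an early, faster R-loop carrying a DNA quadruplex, followed by a slower one carrying a DNA:RNA quadruplex. A quick digest usually clears the slower species but can spare part of the faster. Because their proportions change, your difference curve could have both the wrong height and the wrong shape.

At each time, quench with about 10 mM EDTA and 0.08% SDS without heating, then resolve the species on a cold 10% native gel. Plot each as a percentage of the lane's DNA, and add them for total R-loops.

Establish what the bands are before starting. Neither should form with 1 mM ITP plus 4 mM GMP replacing GTP, whereas the faster alone should form with 7-deaza-GTP plus GMP. Include untranscribed DNA prefolded in KCl and PEG-200 as a quadruplex-only marker, which should run well below both.

Avoid applying a fixed correction factor. Reports of resistance are inconsistent, and warmer, longer digestion can erase it. Test your enzyme for several durations at 25 °C and 37 °C.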